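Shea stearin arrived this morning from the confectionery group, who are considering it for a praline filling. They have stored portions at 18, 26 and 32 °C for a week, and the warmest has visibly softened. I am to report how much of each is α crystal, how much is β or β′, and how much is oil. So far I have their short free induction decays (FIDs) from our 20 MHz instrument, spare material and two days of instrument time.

My main decision is how much freedom to give α. With one Gaussian for α, one damped sinc for β/β′ and one liquid term, something like a fifth of the signal can land in α when none exists. The Gaussian probably collects whatever the single sinc misses. My softened sample could even appear mostly α, and a fitted α time constant of 8–10 µs would warn me of this.

I will therefore remeasure replicate tubes, recording about 100 µs of FID and then CPMG echoes until the liquid has decayed. The echoes help separate oil from semisolid. I will fit the entire decay by non-negative least squares, freeing only the amplitudes in five families:

1. α gets exp[−½(t/T)²], with 20 linearly spaced T values restricted to 11–13 µs.
2. Oscillating β/β′ gets exp[−½(Bt)²]·sin(At)/(At), with 40 linearly spaced A values from 0.145 to 0.190 rad/µs.
3. Non-oscillating β/β′ gets exp(−t/T), with 100 log-spaced values from 17 to 45 µs.
4. Semisolid gets 100 log-spaced exponentials from 50 µs to 2 ms.
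5. Liquid gets another 100 from 2 ms to 1.2 s.

Beforehand, I will choose B by minimising residuals for well-tempered stearin and then fix it, expecting roughly 0.060–0.067 µs⁻¹. Each fraction is its summed amplitude over the total, with families 2 and 3 pooled and semisolid listed separately.

As a check, I will fit the FID alone to S·exp[−½(t/T)²]·sin(At)/(At) + L·exp(−t/TL), with everything positive and free, and calculate M₂ = 1/T² + A²/3. About 0.007 µs⁻² indicates α, whereas 0.014–0.016 µs⁻² contradicts a mainly α solid.

My report will call the fractions semi-quantitative and leave β and β′ combined. A few percent α may be spurious, pure α can show sizeable false β/β′, and replicates may scatter by several points at low solids. These windows rest on limited cocoa butter evidence, so representative shea samples must go for X-ray diffraction.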